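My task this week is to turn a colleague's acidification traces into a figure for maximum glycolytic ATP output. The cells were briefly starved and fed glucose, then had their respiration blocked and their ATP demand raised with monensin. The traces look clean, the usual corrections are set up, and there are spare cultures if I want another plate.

These traces arise from a sensor recording pH change, whatever its source. After these drugs, even sugar-free cells can register around a sixth of the glucose rate despite standard corrections. That proportion is thinly supported, so I need my own. I will run glucose, glutamine-only and pyruvate-only wells with matching starvation, injections and timing. Dividing each sugar-free apparent capacity, B, by the glucose capacity, G, shows how much might be background. I will report G − B alongside G, only as a sensitivity estimate, and check whether our conclusions hold under both.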